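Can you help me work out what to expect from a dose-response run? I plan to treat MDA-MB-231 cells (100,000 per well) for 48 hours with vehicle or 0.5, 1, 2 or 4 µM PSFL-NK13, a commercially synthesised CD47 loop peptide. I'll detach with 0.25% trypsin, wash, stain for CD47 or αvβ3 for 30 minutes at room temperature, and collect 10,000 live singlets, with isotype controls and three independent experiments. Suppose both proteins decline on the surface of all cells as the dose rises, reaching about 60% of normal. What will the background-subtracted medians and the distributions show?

With saturating antibody, background-subtracted fluorescence is approximately proportional to the accessible epitope on each cell. Trypsin could remove some of that epitope, but a brief, matched exposure should remove a similar fraction at every dose, which cancels on normalising to vehicle. It would change the answer only if digestion differed with treatment or left the signal near background. Abundant CD47 has ample margin, while the dimmer αvβ3 signal will probably be noisier.

The peptide could also mask an integrin epitope or compete for the CD47 antibody. That would require substantial retention through detachment, washing and staining, together with overlap at the antibody's binding site, which is unlikely for a short, reversibly binding peptide.

Both background-subtracted medians should therefore fall with dose to about 60% of vehicle at 4 µM. Because all cells respond, each histogram should move left as a single population with broadly similar width on a logarithmic axis, without a separate negative peak. The shift is only about 0.22 log units, so treated and vehicle distributions will overlap considerably. The percentage positive for CD47 may barely change, whereas that for αvβ3 may fall as its dim tail crosses the isotype threshold.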